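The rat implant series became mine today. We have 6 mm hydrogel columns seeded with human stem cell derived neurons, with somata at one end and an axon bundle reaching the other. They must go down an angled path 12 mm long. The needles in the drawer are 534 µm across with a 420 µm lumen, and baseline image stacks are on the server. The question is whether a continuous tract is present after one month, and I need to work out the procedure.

A short tract at one month could mean degeneration, or it could mean I crushed it on day one. Over 12 mm of travel, tissue can work into that lumen and ram somata and axons together. Holding the plunger still helps only when unloading, and a column seated at the mouth takes the force directly. My priority is therefore a breakaway cover for the descent.

First, I'll cut about 20 mm of polyurethane tubing with a 559 µm bore and 686 µm exterior, checking that free shaft remains above it. One end gets closed in the bag sealer and trimmed to a 0.5 mm seam. Three cuts through the seam, in line with the tube, will release air and give it somewhere to split. I'll practise in gel, altering seam and cuts until covers arrive closed and open without a struggle.

For each rat, I'll load the end meant to lie deepest nearest the tip and put on a sterile cover. After opening the dura, I'll go all the way down and lock the needle. I'll lift the cover with forceps until the tip bursts through, brace the plunger with an independent arm, and withdraw needle and cover.

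Before the main series, I want a few brains taken immediately. I'll keep each whole path in a slab about 2 mm thick, since thin sections tear grafts and miss their length. Each antibody step gets about a week, followed by clearing and multiphoton imaging. Success means separate soma and axon zones, with axons spanning the column as at baseline. A sound shell is insufficient.

That pilot is essential because the method has only modest, descriptive support. The track will be about 150 µm wider, and even with good delivery I should plan on only about half the grafts retaining full-length axons at a month.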